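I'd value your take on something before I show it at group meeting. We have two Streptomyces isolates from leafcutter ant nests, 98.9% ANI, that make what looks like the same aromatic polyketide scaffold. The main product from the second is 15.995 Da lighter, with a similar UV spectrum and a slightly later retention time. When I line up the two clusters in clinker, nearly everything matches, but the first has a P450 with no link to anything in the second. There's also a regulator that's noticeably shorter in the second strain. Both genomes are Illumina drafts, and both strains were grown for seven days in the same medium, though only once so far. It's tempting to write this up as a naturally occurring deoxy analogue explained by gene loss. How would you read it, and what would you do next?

Your reading is the likeliest one. The mass difference is one oxygen, later elution on reversed phase fits a missing hydroxyl, and the similar UV suggests an unchanged chromophore. I'd present it as a putative deoxy analogue that correlates with an apparently missing P450.

The weak point is the absence, since clinker only compares annotated genes in the regions you give it. Before the meeting, I'd do these checks:

- Look at the second strain's locus. Both flanking genes on one contig, with continuous read coverage and no room for a P450 between them, would support real absence. A contig break leaves it open.
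- Search its whole assembly with the P450 using tblastn, which will reveal an unannotated copy, a pseudogene or a copy elsewhere.
- If there's a gene-sized gap, especially one holding only a tRNA, rerun antiSMASH on both unannotated FASTA files. By default, Prokka drops coding sequences that overlap a predicted RNA, even a doubtful tRNA on the opposite strand, and antiSMASH inherits the omission if given that annotation.
- Map the second strain's raw reads onto the first genome. Zero coverage over the P450, with normal flanks and reads spanning the junction, is your most convincing evidence. If it's ambiguous, PCR across the site and Sanger sequence the product.
- Align the regulator DNA sequences. A different start codon call is a common reason for a shorter protein. A real truncation would more likely affect titre, though it could matter if the P450 is present but silent.

Next, grow three independent cultures of each strain and sample at about days three, five, seven and ten, looking for both ions. Any of the heavier compound in strain two would point to slow conversion or another oxygenase. The lighter one appearing early in strain one would fit a late hydroxylation. Compare MS/MS spectra to narrow down the position, though you'll need NMR to publish the structure.

The decisive experiment is to express the P450 in strain two, for example from ermE* on an integrating vector, with an empty vector control, and see whether the heavier product appears. A knockout in strain one is the alternative.

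Before calling it loss, check related clusters with cblaster, because two strains alone can't distinguish loss in one from gain in the other.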